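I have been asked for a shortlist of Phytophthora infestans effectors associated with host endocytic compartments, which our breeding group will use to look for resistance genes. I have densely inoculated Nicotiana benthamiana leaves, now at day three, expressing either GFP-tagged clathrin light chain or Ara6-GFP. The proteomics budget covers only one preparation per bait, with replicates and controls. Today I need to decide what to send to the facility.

The usual route would be to clear at 30,000 × g and purify from a 100,000 × g pellet, but that would throw away most of the effector I could recover. I might get a convincing list of endosomal proteins with hardly any cargo, and the breeders would never hear of the missing candidates. Clathrin stays on plant membranes into the early endosome, so my targets are probably bigger than classic coated vesicles.

I will therefore budget for anti-GFP eluates from the 30,000 × g pellet, keeping detergent out of homogenization, resuspension and capture.

That preference has only narrow, largely qualitative backing, and other effectors could differ. Before submitting, I will also capture the subsequent 100,000 × g pellet and blot both eluates for a known host-entering effector. With tissue amounts matched, I will compare its total signal and its ratio to bait. Crude blots and endosomal markers cannot decide this, since both fractions can look good.

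I also need ER, Golgi and chloroplast markers to disappear on capture. My shortlist will claim association only.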